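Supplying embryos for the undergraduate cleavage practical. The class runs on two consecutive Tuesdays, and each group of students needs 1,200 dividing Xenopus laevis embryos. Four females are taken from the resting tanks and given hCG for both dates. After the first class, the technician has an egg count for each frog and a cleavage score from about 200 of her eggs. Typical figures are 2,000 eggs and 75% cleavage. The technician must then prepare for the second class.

The second class depends on frogs that ovulated only seven days earlier. They should lay about as many eggs again, but fewer may fertilise, so repeating the first setup risks leaving students short.

1. Budget the same egg count per female, because one ovulation does not measurably limit the next.
2. Multiply the first cleavage proportion by 0.65, because any loss is likelier here. Thus 75% becomes about 49%.
3. Divide the embryos required by that proportion. For 1,200, inseminate about 2,500 eggs instead of 1,600, and set out half as many dishes again.
4. Use all four frogs and keep their clutches apart, since any one can fail.
5. Score the first divisions promptly, so that there is time to fertilise more eggs.
6. Log both weeks' cleavage, alongside rested females fertilised that day with the same sperm. The drop is less certain than the steady yield, so your own ratio over several cycles should replace 0.65.
7. Rest the frogs for three months. Repeat induction temporarily raises stress hormone levels and needs ethical approval.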